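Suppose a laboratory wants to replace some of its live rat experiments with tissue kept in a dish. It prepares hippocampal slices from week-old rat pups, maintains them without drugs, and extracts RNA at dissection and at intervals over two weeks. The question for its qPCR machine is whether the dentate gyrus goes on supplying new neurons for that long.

Most people would measure NeuroD1, trusting its stage specificity in the living brain, but that trust can fail in culture. In mouse slices, its bulk message can barely move for two weeks while granule cell production shrinks about tenfold.

Measure DCX and Hes5 instead, each against a reference gene and relative to dissection day. In mice, they drop to around half within three days and eventually to 20–30%. The evidence is limited and may not transfer to rats, so count BrdU/Prox1 cells after early and late labeling, and discard any marker that holds steady while those counts fall.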